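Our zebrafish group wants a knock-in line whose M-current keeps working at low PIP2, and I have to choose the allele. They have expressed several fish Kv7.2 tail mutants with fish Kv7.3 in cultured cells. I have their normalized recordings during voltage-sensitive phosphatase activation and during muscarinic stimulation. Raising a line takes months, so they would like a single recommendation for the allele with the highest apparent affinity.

Most people would pick whichever allele loses current most slowly. That could give us fish with too little M-current, since a mutant can ride out both kinds of depletion while being short of PIP2 even at rest. Sluggish exchange with the membrane might fool both tests at once.

So my choice will rest on resting current and how much added lipid helps. Keeping channel DNA and subunit proportions fixed, I'll transfect each candidate with or without PIP5K to boost PIP2 synthesis. At a saturating voltage, I'll compute the gain as mean pA/pF with kinase over mean pA/pF without. My reference must be the wild-type fish heteromer.

I want healthy basal current and a gain smaller than the reference, with the difference surviving a bootstrap. An allele with normal surface levels and a small current that PIP5K fully restores probably needs more lipid, so it is out. Partial rescues stay unclassified. I'll log decay and recovery half-times as separate traits.

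This warning comes from very few substitutions and may not carry over to fish channels. Before anyone injects embryos, I'll titrate diC8-PIP2 onto inside-out patches of my favorite.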